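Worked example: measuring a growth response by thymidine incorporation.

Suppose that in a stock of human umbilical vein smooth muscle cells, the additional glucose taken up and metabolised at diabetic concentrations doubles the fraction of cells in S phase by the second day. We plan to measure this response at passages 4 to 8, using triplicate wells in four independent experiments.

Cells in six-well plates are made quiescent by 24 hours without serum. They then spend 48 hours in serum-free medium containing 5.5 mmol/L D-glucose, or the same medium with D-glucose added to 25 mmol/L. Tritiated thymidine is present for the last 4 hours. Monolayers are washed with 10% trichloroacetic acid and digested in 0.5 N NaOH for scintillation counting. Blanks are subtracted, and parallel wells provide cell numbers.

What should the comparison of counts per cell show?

Picture ourselves as one of these cells. Serum disappears, and over a day we and most of our neighbours stop entering S phase. Fresh medium then arrives with normal or high glucose. If it is high, we lose a little water, restore our volume within minutes, and begin metabolising the extra sugar. Between hours 44 and 48, we incorporate labelled thymidine if we are replicating DNA. That pulse falls just when the S-phase fraction has doubled. Acid then stops everything and removes free label, and alkali releases our labelled DNA for counting.

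Could the osmotic step be driving us instead? The added 19.5 mmol/L raises osmolarity by roughly 6 to 7%, a mild change to which we have two days to adapt. To alter the answer, it would have to add or cancel a substantial part of a twofold response. That is unlikely, and in this example the doubling is already attributed to glucose uptake and metabolism. A well with 19.5 mmol/L mannitol would document specificity, but should read close to the control.

Could we run short of food while waiting? At a rough consumption of a few picomoles per cell per day, 200,000 cells would use 1 to 2 micromoles of the 11 available in 2 mL of control medium. We therefore remain fed. Three days without serum may lower overall incorporation or cost us some neighbours, but both groups share that treatment, and the parallel counts correct for differences in cell number.

We should therefore see roughly twice the blank-subtracted counts per cell at 25 mmol/L as at 5.5 mmol/L, given similar incorporation per replicating cell. Cell numbers need not have doubled, because the pulse measures DNA synthesis ahead of division.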